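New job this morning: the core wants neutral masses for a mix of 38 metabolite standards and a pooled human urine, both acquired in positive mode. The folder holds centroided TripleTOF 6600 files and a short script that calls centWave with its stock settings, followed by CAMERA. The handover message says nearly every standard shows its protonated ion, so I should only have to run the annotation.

Stock settings on TripleTOF centroids worry me. The prefilter wants three scans reaching 100, which protonated ions usually manage and their adducts and fragments often don't. Without a second ion, CAMERA gives no mass, so that handover message proves little. I'll list the standards' co-eluting companions from raw spectra, repick with `prefilter = c(0, 0)` and `noise = 0`, and tighten only while they survive. After `groupFWHM`, I'll loosen or skip `groupCorr` if it separates known pairs. Intensity scales vary, so I'll count correct masses with the prefilter on and off.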